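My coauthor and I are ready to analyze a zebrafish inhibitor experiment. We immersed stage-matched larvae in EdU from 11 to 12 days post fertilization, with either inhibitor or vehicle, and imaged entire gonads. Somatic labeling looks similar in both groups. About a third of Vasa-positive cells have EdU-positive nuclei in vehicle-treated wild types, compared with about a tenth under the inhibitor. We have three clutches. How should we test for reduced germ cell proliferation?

Go ahead with the EdU comparison you already have. The result to distrust at this age is a blank germ line in normal, growing gonads, because immersion sometimes labels the soma while missing dividing germ cells. That would call for phospho-histone H3 staining. The problem does not appear in every lab, so each should check its own wild-type germ cells. Yours label substantially, which supplies the control that matters.

Score the stacks blind, confirming in individual slices that each labeled nucleus belongs to a Vasa-positive cell. For every larva, work out 100 × EdU-positive germ cells / all germ cells. Average by treatment within each clutch, then estimate the paired difference across clutches with a confidence interval. Show the individual larvae as well, and expect a fairly wide interval from three clutches.

A consistent drop supports the conclusion that fewer germ cells synthesized DNA during exposure to the inhibitor. The similar somatic signal also argues against a general loss of EdU delivery. You have no reason to change assays.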